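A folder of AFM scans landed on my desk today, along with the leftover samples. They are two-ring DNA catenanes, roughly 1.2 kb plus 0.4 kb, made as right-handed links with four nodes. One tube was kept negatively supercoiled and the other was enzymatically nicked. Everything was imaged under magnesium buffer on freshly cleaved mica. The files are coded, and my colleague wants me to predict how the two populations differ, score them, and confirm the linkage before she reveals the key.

Normally I would call the compact population supercoiled and the open one nicked. The flaw is that this assumes plectonemes survive on the mica and the link adds no shape of its own.

ΔLk = ΔTw + Wr fixes only the sum. With Mg²⁺, adsorption can move the deficit into twist and erase most self-crossings. Right-handed interlinking, meanwhile, gives the big ring positive writhe. A nicked ring can follow that bias into a loop collared by the small ring, but a negatively supercoiled one fights it. I therefore predict that the more clustered population is the nicked one.

My first job is to image an unlinked plasmid, with and without nicks, in her buffer. If the supercoiled form keeps plenty of plectonemes, I'll withdraw the prediction. I'll also tell her that the loop is a proposed explanation, and that I wouldn't extend the prediction to left-handed links, much bigger rings or stickier surfaces.

Next comes shape. For every catenane, traceable or otherwise, I'll record how many crossing regions it has and how many branches leave each. Crossings can merge, so I need taut, bow-tie and unclassified bins as well as open and clustered. Then I'll compare the fractions between the coded sets.

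Only afterward will I select well-spread molecules to check linkage. They need 0.5–1 nm pixels and contours within about 7% of 410 and 135 nm. At each crossing I'll profile the height along both duplexes and put the one with the larger full width at half maximum on top. Reliability is 1 − (smaller width / larger width). I'll flag anything under about 0.26, adjusting that against crossings I label by hand. With per-crossing accuracy p, all four are right with probability about p⁴, probably only around half. So I'll flip each molecule's weakest call and note whether its topology changes.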